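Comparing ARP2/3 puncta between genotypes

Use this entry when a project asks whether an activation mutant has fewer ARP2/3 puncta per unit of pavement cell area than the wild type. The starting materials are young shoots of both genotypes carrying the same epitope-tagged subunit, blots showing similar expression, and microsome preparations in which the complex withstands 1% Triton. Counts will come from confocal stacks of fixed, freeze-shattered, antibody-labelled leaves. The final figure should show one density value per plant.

These counts are made after detergent treatment, which can remove ARP2/3 from aldehyde-fixed tissue regardless of the microsome result. Unless the complex is secured, density may simply measure retention.

1. Prepare 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton at pH 6.9. Avoid Tris, glycine and thiols, which quench the crosslinker.
2. Incubate shoots for 20 minutes in this buffer with freshly added 400 µM MBS. This is the critical step, because it links the complex to its surroundings. Saponin is no proven substitute.
3. Transfer for one hour to buffer with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde, so that anchoring continues during fixation.
4. Wash, shatter and permeabilize for one hour in PBS with 0.1% Triton, which the complex now tolerates.
5. Quench with 50 mM glycine and label both tag and actin, since unopened cells stay blank.
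6. Include untagged and MBS-free samples, because the benefit has never been measured.
7. Calculate densities from actin-positive cells only after confirming comparable preservation, as activation mutants can fix poorly.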